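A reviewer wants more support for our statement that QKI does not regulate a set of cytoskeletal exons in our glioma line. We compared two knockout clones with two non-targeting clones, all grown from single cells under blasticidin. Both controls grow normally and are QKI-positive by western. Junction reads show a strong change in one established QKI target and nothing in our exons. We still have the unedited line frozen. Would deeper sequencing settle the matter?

Thaw the unedited line before buying more reads. Your statement concerns normal QKI levels, and neither healthy growth nor a band shows that your controls have them. If they held a quarter of the parental amount, you would see a quarter of a linear effect and perhaps none of a threshold effect. Your responsive target may simply need very little protein, and extra depth cannot test a missing dose.

The decisive experiment is one blot containing all four clones and a dilution series of parental lysate, corrected for loading. Keep or find controls close to the parental signal. Evidence for low expression after selection is limited, so yours may well pass.

Next, determine inclusion/(inclusion + skipping) by RT-PCR in parental cells and clones, covering your exons and several established targets. Re-express QKI in a knockout at graded doses up to the parental amount, and knock it down briefly in parental cells in case the clones have adapted.

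If levels match, known targets respond and your exons stay flat throughout, your statement holds for these conditions. If the controls are low, those clones alone cannot exclude regulation.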